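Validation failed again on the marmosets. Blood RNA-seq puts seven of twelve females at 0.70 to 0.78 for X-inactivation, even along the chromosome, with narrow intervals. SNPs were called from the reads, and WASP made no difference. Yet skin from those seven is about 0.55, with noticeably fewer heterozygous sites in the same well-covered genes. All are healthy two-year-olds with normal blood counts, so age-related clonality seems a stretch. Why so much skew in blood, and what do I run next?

This is most likely twin chimerism. Marmoset littermates exchange blood stem cells in utero, so calling SNPs from blood RNA counts the twin's alleles as heterozygous sites. That can mimic tight, chromosome-wide skew, survives WASP and explains why skin has fewer sites.

First run the identical pipeline on the two autosomes nearest the X in size, using skin to check the expected baseline of 0.50 to 0.60. If either folded estimate reaches 0.60, reject that sample's X value as an inactivation ratio.

Also check autosomal sites that are homozygous in skin. Extra alleles in blood would support chimerism and estimate its extent. Y transcripts would reveal a brother, but miss a sister.

Then genotype blood DNA against cultured fibroblasts, which avoid the leukocytes present in skin, and include the twins if available. Recalculate at the female's own heterozygous sites, correcting for the twin's contribution, since those cells add reads there too. If you can't separate the two, use single-cell RNA-seq with genotype assignment, or report the skin estimates, provided skin autosomes are balanced.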